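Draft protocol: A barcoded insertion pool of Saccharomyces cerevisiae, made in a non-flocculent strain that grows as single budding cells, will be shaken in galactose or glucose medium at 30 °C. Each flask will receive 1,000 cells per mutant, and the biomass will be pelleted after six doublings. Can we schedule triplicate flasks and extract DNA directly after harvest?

Comments: Random loss of mutants at inoculation is no concern with 1,000 cells of each. Taking bulk fungal growth from liquid does recall a harder case, in which offspring remain joined and early luck probably distorts their final shares. In the mould Trichoderma atroviride, liquid replicates can correlate at about 0.1, so one harvests new spores from agar, with a matched control medium, to reach about 0.6.

That explanation requires growth that cannot remix. Your daughters detach and disperse, which is the very condition under which liquid competition is well established. Keep the schedule.

1. Freeze a sample of the starting pool as the reference.
2. Inoculate three flasks per sugar from that same pool.
3. Shake for six doublings, pellet the cells and extract DNA.
4. Compare galactose barcode abundances with the reference and with glucose.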